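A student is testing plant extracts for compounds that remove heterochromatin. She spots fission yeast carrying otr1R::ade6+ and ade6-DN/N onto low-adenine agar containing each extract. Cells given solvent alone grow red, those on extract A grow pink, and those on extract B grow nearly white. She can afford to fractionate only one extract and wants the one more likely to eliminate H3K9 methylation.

**1. What reference does she need before choosing?**

She needs clr4∆ carrying ade6-DN/N, grown with solvent under identical conditions. It shows what total loss of H3K9 methylation looks like with her endogenous allele. She should expect pink, whereas ade6-m210 would give almost white. Findings differ among labs and rest mostly on mutants, so she must check the shade herself.

**2. If that reference resembles A, which extract should she pursue?**

She should pursue A. Choosing B for its whiteness assumes that paler means less heterochromatin, yet the pink reference already has no methylation left to lose. B might disturb chaperones, transcription or pigment production. Measuring the reporter transcript by RT-qPCR would reveal whether B relieves silencing at all.

**3. What would justify the expense of fractionation?**

She should perform H3K9me2 ChIP on treated cells, comparing dg and tlh with act1. Background signal at both supports general loss. Partial signal at dg with tlh preserved suggests an RNAi defect, which also gives pink colonies.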